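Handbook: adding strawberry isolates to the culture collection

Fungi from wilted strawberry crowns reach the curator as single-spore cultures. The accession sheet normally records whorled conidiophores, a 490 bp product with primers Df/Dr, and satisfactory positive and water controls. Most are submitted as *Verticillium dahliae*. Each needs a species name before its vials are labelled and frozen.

Labelling from this sheet could put *Gibellulopsis nigrescens* in the freezer as *V. dahliae*.

1. Enter the name as presumptive, because that lookalike can give the same band, as can *V. isaacii* and *V. longisporum*.
2. Sequence every accession with ITS1/ITS4, since routine controls do not test specificity.
3. Build a bootstrapped tree with authenticated *Verticillium* and *G. nigrescens* references, because database labels can mislead.
4. Accept cultures that group with *V. dahliae* and lack the 310 bp A1f/A1r product, with a working positive control. This excludes *V. longisporum*, which ITS can miss.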